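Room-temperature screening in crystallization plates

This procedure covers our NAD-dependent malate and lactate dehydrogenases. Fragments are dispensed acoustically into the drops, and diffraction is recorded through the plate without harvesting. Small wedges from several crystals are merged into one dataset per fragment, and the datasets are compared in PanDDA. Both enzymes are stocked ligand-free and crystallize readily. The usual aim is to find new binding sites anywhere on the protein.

Grow the crystals with saturating NAD unless its pocket is your target.

1. Add NAD before dispensing drops, starting at 5 mM. Without it, cofactor loops may vary between merged datasets and bury hits under false events, however good the diffraction and overall fold.
2. Aim for L/(L + Kd) above 0.95, where L is free NAD in the drop and Kd its dissociation constant, because empty sites can restore the variation.
3. Analyze about 40 solvent-only datasets first, since support for this practice is narrow. Events recurring on the same loops mean the background still varies.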